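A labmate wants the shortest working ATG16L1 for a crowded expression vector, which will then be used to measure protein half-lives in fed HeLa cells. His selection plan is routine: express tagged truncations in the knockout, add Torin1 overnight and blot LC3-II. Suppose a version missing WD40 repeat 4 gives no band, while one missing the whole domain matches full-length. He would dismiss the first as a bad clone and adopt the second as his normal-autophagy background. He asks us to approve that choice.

The overnight blot cannot support this choice. In reconstituted HeLa knockouts, whole-domain deletion permits canonical LC3 lipidation, but it delays induced autophagy by hours and lowers basal degradation of long-lived proteins to about the knockout level. Torin1 still stimulates degradation, so a late stimulated sample conceals the very defect that would inflate his half-lives for autophagy substrates.

Nor does the blank lane imply a cloning error. Single-repeat deletions essentially abolish canonical lipidation in this system, possibly because the incomplete propeller misfolds or obstructs FIP200 binding. If the domain-free protein lipidates LC3, that lane also doesn't show that repeat 4 is required.

He should proceed as follows.

1. Establish stable full-length, repeat-deleted and domain-deleted lines, with parental and knockout controls.
2. Check the pattern in those lines, because results differ from lab to lab. Blot ATG16L1 and LC3-II following 0, 1 and 6 hours of starvation, with and without bafilomycin.
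3. Blot LC3-II and p62 after 0, 1, 3, 6, 12 and 24 hours in 1 μM Torin1. Assess basal flux separately with 3 hours of 0.5 μM bafilomycin.
4. Measure basal turnover, the deciding test for his project. After 30 minutes without methionine, label for 18 hours with 50 μM azidohomoalanine in methionine-free medium containing 10% dialyzed FBS. Chase with 10× methionine for 2 hours, followed by another 12.
5. Fix and permeabilize the cells, click-label for 2 hours with 50 μM TAMRA alkyne, and compare the untreated lines by flow cytometry across three independent experiments.

He should expect the domain-deleted line to induce late and to retain about as much label as the knockout. If it does, he should use full-length ATG16L1 for the half-life work and move another component to a second vector to make room.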